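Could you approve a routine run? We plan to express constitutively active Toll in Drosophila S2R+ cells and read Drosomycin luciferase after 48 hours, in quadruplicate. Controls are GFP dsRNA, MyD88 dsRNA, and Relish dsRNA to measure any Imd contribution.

Your last control attributes everything lost with one protein to a single job. If that protein has two jobs, you overestimate the first. Lipid-transfer mutants of ATG2A pose this problem because they may also tether membranes poorly.

Here, any Toll output needing Relish would be counted as Imd activity. In Spätzle-stimulated S2 cells, Drosomycin induction can require Relish and Dorsal without upstream Imd components. Reports conflict, and your cells and stimulus differ, so this is a suspicion to test.

Before running, make Imd or Kenny your specificity control, and compare it with Relish. Confirm that it suppresses an Attacin A reporter after four hours with heat-killed E. coli. If it does, yet spares your Toll response, don't count a drop with Relish as Imd signalling.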